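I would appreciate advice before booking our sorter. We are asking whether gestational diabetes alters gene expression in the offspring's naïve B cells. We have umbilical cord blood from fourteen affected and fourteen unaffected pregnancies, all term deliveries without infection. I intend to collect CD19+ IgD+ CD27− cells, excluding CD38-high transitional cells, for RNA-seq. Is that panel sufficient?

Expression profiles come from whatever passes the gate, which in adults can include memory cells. Their share can approach a third with computational CITE-seq gating and shift with disease, although fluorescence sorts appear cleaner for unexplained reasons. Labs disagree, so check receptor mutations in any adult comparison, since restaining cannot establish identity.

Your samples are cord blood, which has almost no memory B cells to misclassify. Sort as planned, with routine quality checks. Additional CD20, CD21 and CD24 gates, tested only computationally, would just cost you cells.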